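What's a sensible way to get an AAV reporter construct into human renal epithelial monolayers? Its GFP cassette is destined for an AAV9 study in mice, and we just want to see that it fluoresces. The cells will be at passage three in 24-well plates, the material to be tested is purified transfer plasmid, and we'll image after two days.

Seeing AAV9 next to cultured kidney cells raises the question of a carrier being used outside the setting where it made its name. A carrier that suits the cells poorly can make a sound construct look dead. With packaged vector added to these cultures, AAV9 labels just a few percent of cells, and AAV6 is the one to start with, possibly because of the receptors that it uses.

That difference depends on there being a protein shell around the DNA, however, and you are testing bare plasmid. The serotype planned for the mice has no bearing on how it gets in.

Transfect it as you would any plasmid. Use a lipid reagent or electroporation programme suited to your cells, follow the supplier's amounts for a 24-well plate, include the usual mock well, and look for green cells on day two.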